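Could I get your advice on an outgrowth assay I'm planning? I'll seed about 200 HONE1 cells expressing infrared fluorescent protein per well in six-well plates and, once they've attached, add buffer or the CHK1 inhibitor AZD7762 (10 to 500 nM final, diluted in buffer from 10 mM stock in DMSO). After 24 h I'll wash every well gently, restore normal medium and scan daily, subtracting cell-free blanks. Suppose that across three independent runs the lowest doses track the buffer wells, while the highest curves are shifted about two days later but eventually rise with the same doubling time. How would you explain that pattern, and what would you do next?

Let's draw the curves on a log axis, where slope gives growth rate and height reflects how many cells are contributing. Parallel lines tell us that the cells eventually dominating the treated wells grow normally. If doubling takes roughly a day, a two-day shift means about a fourfold deficit. We could get that by permanently losing three quarters of the founders, by pausing all of them for two days, or by a mixture.

Before interpreting it, we should consider the solvent, since our control is buffer. The top dose is a 20,000-fold dilution, leaving 0.005% DMSO. That is roughly a hundredth of the level at which growth commonly suffers, so we can dismiss it.

We might also wonder whether the drug just changes brightness, or whether the wash removes cells. A brightness change should fade over successive divisions, whereas our offset persists. Gentle washing affects every well, and any extra loss of rounded, damaged cells is mostly part of the drug response, though it could exaggerate killing a little. The earliest scans of 200 cells may be close to background, so we should fit only the clearly detectable, exponential portion.

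Our best explanation is a real, dose-dependent setback during exposure, followed by normal growth of the survivors. Because CHK1 inhibition causes replication damage and premature mitosis, I would favour loss of some founders, perhaps with a short delay in the rest. Regrowth alone is not evidence of resistance. Next, we should count and size colonies in the same wells before they merge. Roughly a quarter as many colonies of normal size would indicate death or permanent arrest, while the same number of smaller colonies would indicate a reversible pause. Imaging marked fields through treatment and washout would then show what happened to the missing founders.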